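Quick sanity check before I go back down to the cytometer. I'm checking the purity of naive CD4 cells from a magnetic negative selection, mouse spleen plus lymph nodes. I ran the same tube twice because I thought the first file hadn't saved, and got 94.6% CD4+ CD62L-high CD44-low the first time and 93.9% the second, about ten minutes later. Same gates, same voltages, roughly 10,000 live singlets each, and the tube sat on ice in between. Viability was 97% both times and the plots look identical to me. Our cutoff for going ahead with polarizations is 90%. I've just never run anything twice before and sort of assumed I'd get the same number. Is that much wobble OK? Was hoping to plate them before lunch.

Yes, that's fine, so go ahead and plate them. Both readings are comfortably above your 90% cutoff, and 97% viability is excellent.

Each run samples a different set of cells from the tube, so you'll rarely get the same number twice. With 10,000 events at about 94% purity, counting alone gives each reading a 95% margin of roughly half a percentage point, and two readings can differ by up to about 0.7. Add a few cells falling on either side of the CD62L or CD44 boundary, and your difference is ordinary. There's no need for a third run. Keep both files and record the purity as about 94%.

Leave the cells on ice while you get the plate and cytokine mixes ready, and you should be done before lunch.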